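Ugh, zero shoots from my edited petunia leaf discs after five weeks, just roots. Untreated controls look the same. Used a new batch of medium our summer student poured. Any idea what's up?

My bet is that the new medium has too little cytokinin or too much auxin. Roots without shoots are the classic sign, and the matching controls clear your editing. The BAP may have been left out, added at the wrong dilution or swapped with the NAA, or you may have been given rooting medium. A bad cytokinin stock is next on the list, so check whether it has precipitated.

Go through the calculations and bottles with the student, but pour a fresh batch regardless. Use your proven recipe, or MS with 3 percent sucrose, 1 mg/L BAP and 0.1 mg/L NAA at pH 5.8. Make new stocks, dissolving the BAP in a little 1 M NaOH before diluting. If your recipe uses zeatin, filter sterilise it and add it after cooling.

To pin it down, put fresh untreated discs on the suspect batch, a remake with the old stocks, and a remake with new stocks. Expect buds in two to four weeks. If both remakes work, it was a preparation slip, and if only the new stocks work, discard the old ones.

Don't bin the edited discs. Trim off the roots and brown tissue and move anything green onto the fresh medium, subculturing every two weeks. Some may still shoot, but five weeks on the wrong hormones lowers the odds, so start a replacement set now.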